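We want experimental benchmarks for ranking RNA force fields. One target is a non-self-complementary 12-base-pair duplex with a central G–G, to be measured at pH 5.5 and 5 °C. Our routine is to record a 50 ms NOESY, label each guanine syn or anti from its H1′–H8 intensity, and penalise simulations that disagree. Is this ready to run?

Spin diffusion is the standard objection, but your short mixing time keeps it small.

My concern is that you assign permanent labels to parts that may keep changing state. Such motion can flatten a peak, and an intensity threshold cannot tell a flattened peak from a distant pair of protons.

Mismatched guanines often exchange syn and anti positions, so your routine could label both anti. You would then penalise force fields that correctly produce a syn base and reward those that miss it.

Hold back the mismatch score for now. Weak NOEs, even alongside two upfield iminos, are compatible with a Hoogsteen pair flipping between orientations, with only one imino bonded at a time. Make that your provisional benchmark, and add a duplex carrying N1-methylguanosine at one mismatch position to arrest the flipping. Measure its C8 shifts, expecting the syn carbon about 4 ppm downfield of helical anti values. Check too that methylation removes the exposed imino while scarcely disturbing the others. If both tests pass, score the simulations against separate syn–anti and anti–syn models.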